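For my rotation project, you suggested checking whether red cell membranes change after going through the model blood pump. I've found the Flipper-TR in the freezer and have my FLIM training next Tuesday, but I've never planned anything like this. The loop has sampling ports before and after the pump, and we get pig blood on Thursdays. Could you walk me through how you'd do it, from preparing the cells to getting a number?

I would compare pumped blood with blood held beside the loop at the same temperature. Sample both ports at 0, 30 and 60 minutes, since one pass may do little. You will be measuring lasting changes in lipid packing, because tension from the pump relaxes before imaging.

Use fresh anticoagulated blood and draw samples slowly. Spin 0.5 ml at 500 g for five minutes, save the plasma to check haemolysis, and discard the white cell layer. Wash three times in HEPES-buffered saline with glucose, then dilute to about 0.1% haematocrit. Stain with 1 µM Flipper-TR for 15 minutes at 37 °C without serum or albumin, which bind the probe. Let the cells settle in an imaging chamber, keeping timing and temperature consistent.

Excite at about 485 nm and 20 MHz, collect at 575 to 625 nm, and keep the power low because haemoglobin absorbs the light. Image 30 to 50 cells per sample, noting spiky ones, which bare glass alone can produce.

Pool each cell's rim pixels, aiming for 10,000 photons, fit two exponentials and take the longer lifetime. Your number is the pumped sample's median minus its time-matched control's, repeated across at least three pigs.

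On Tuesday, ask the trainer to save acquisition and fitting presets. Use the first Thursday to practise on unpumped cells, including an unstained sample for background.

To look for briefer changes later, try pumping washed, prestained cells and sampling both ports straight into paraformaldehyde (4% final, 15 minutes), since lifetime differences can survive prompt fixation. This is unproven in red cells, which may relax too quickly, so first check that cells fixed while osmotically swollen read higher than fixed isotonic controls.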